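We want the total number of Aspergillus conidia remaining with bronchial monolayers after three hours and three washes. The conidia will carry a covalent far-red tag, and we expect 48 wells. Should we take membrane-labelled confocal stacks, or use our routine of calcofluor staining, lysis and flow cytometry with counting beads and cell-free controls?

Hyphae clogging the cytometer would be the usual concern, but three hours is too early for them. I would look instead at staining an organism under stress, since affected cells can lose a marker and be misfiled. Dying fly cells lose a stress reporter, probably as death advances, and so look unresponsive. On epithelium, external conidia can become calcofluor-dim, probably through arrested germination, and pass for internalized.

That matters only when brightness decides the answer. You want inside and outside added together, and moving a conidium between those categories leaves the sum unchanged.

Take the quicker flow route. Count every far-red conidium, and use the beads to convert events to conidia per well.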